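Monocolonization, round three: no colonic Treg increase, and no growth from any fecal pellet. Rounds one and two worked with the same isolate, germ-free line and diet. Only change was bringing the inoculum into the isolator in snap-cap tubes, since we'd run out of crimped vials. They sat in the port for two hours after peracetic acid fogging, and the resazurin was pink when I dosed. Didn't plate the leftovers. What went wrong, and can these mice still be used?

Most likely you dosed dead bacteria. Snap caps aren't gastight, and pink resazurin shows the medium had oxidized, through air, peracetic acid vapor or both. Without colonization, you wouldn't expect Treg induction.

The mice are probably reusable. Check fresh pellets by aerobic and anaerobic culture, Gram stain and 16S qPCR, culturing your stock alongside to validate the plates. If they are still germ-free, redose if your protocol allows, with age-matched controls, and record the exposure to dead cells.

Wait for crimped vials with butyl stoppers, fill them anaerobically, and keep the validated sterilant contact time. Reject anything pink, plate the leftovers, and confirm fecal growth at days three and seven.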